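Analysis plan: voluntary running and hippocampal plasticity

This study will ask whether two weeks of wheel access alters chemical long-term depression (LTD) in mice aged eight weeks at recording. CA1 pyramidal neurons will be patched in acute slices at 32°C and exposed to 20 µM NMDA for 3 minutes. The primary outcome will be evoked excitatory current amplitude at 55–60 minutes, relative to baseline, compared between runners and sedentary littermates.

A neuron yields an LTD value only if it recovers from induction, and working experience with these slices is that some remain irreversibly depolarized even at this dose. Washing out NMDA and excluding failures could thus select resistant cells, possibly to a different degree in each housing group.

Induction. After a stable baseline, we will deliver the pulse and immediately perfuse 100 µM APV for 5 minutes before returning to recording solution. Throughout, the artificial cerebrospinal fluid will contain 1.3 mM MgCl₂ and 1 mM sodium ascorbate, which benefit cell health in routine use. APV will be absent during the pulse, since blockade throughout induction prevents LTD. With this sequence, cells typically depolarize, fire for a few minutes and repolarize, and currents are about 30% smaller an hour later.

Controls. Both housing groups will supply interleaved, time-matched recordings that receive APV alone. We will record one cell per slice, blind to housing.

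Cell accounting. Every neuron that begins treatment will be entered in the log. We will classify it as a failure if it is lost or sits more than 10 mV above its baseline potential 20 minutes after the pulse, checked in current clamp. Later losses will also be listed. The recipe has not been evaluated against plain washout for either attrition or LTD size, so we will make no claim of improvement over it.

Adjustment. If failures persist in preliminary recordings, we will lower the NMDA concentration or shorten the exposure, then confirm that LTD is still induced. The final protocol will be fixed for both housing groups before the main study begins.

Comparison. We will test the interaction between housing and NMDA treatment in a mixed model, with mouse as a random effect. Each estimate will be published beside the numbers of cells treated, lost and analyzed, and any imbalance in losses will be reported as a finding.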